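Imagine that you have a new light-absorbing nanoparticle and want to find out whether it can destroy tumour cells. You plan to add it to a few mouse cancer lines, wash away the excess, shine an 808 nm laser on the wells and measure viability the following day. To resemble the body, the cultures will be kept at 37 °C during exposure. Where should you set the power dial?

Find the power using cells with no particles, in the very apparatus you will use at 37 °C. Give each line a ladder of powers for the full treatment time. Wait 24 hours, compare viability with wells that sat in the same warmth unlit, and note where it starts to slip.

Why not do that on the bench, where it is easier? Because there are mouse glioma and melanoma cultures that keep their viability under a given beam at room temperature and lose it under the same beam at 37 °C. Carry that setting across, and you will congratulate your particle for killing that the laser did.

You might offer to check with a thermometer. But on the bench, medium warms by only a couple of degrees at a power well above what those cells tolerate when warm.

Your cells and equipment may show a different shift, or none, and your ladder covers either case. So set the dial below the first drop in your most delicate line, and put laser-only wells in every experiment.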